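A fruit fly larva grows to an unusual size when a gene is silenced using VGAT-Gal4, a switch meant for neurons that release GABA. Those neurons get the credit. But the switch also operates in insulin-producing cells, which control growth, as a separate stain reveals. We tell users this because a reagent's name describes its intended target, and may omit much else that it recognizes.

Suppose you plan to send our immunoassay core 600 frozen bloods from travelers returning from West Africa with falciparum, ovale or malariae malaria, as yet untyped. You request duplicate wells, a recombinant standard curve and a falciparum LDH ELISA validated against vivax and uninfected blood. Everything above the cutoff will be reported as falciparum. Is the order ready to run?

Here the capture antibody is the switch, falciparum its intended target, and ovale and malariae the unexamined neighbors. All make LDH. If the antibody recognizes theirs, you will report too much falciparum, with perfectly agreeing duplicates.

There is a specific reason to ask. On the Bioline P.f/P.f/P.v rapid test, the falciparum LDH line by itself appears to be the typical result for those two species. That finding is not consistent between laboratories, and your ELISA may use different antibodies, so it needs its own check.

Please add PCR-confirmed single-species malariae and ovale samples to the first plate. Calculate specificity for each separately, since pooling them with vivax can conceal a failure. Until the kit passes, report samples whose only evidence is this LDH signal as "malaria positive, species unresolved", and avoid "presumptive falciparum". Reserve an aliquot of each for four-species PCR, and build your falciparum total from the confirmed samples.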